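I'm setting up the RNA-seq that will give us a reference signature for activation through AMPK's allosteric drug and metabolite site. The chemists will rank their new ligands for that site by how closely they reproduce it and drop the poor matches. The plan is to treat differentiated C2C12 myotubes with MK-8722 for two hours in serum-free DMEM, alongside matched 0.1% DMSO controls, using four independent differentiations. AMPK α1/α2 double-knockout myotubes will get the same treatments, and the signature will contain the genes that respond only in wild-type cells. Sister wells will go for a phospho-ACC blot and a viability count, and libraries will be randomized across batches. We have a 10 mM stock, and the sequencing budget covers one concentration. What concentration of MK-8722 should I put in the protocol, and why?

Because the chemists will discard compounds that fail to match this signature, any gene in it that reflects something other than binding at the allosteric site could count against a good ligand. The dose needs to activate AMPK strongly while adding as little else as possible.

MK-8722 activates purified AMPK complexes at roughly nanomolar to tens of nanomolar concentrations, with the β2 complexes important in muscle at the weaker end. Cells generally need more, so 100 nM could give a partial response and a thin signature after only two hours. However, your medium has no serum to bind the compound, which removes much of the reason for going as high as 10 µM.

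It is tempting to go high anyway and trust the knockout to clean up the result. It will remove effects that occur without AMPK, but it cannot tell how AMPK was activated. If excess compound disturbed energy metabolism, the rise in AMP would stimulate the kinase through its nucleotide sites, and the resulting genes would pass your filter. So would any off-target response that needs AMPK to be present. I don't know that MK-8722 does this at 10 µM in your cells, but the risk rises with dose, and your checks would miss it. Phospho-ACC increases by either route, and mildly stressed myotubes remain viable.

The other likely sources of error are covered. Matched DMSO accounts for the solvent, independent differentiations capture culture variation, and randomized libraries keep batch separate from treatment. The short exposure also limits secondary transcriptional responses.

Put 1 µM in the protocol. That is more than tenfold above the concentration needed for half-maximal activation of even the less sensitive purified complexes, leaving room for incomplete cell entry. I am fairly confident it will give strong activation in serum-free medium, though less sure it will capture every weakly responding gene. Losing a few of those should harm the ranking less than including genes that a clean ligand cannot reproduce. Dilute your stock to 1 mM in DMSO and add that at 1:1,000, so the treated wells match your 0.1% vehicle controls.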